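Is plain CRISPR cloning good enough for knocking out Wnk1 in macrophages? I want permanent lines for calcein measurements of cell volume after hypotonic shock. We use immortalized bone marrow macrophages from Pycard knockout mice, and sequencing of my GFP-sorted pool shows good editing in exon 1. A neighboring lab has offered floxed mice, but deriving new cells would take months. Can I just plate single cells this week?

Yes, go ahead and plate them. Wnk1 cloning tends to fail when the immortalized parent has a functional NLRP3 inflammasome. In those cells, the extra ion loss caused by removing WNK1 is thought to trigger pyroptosis, leaving wild-type and heterozygous survivors. Pycard encodes ASC, the adaptor that connects NLRP3 to caspase-1, so your cells cannot assemble that inflammasome. Your calcein assay does not need it either, which leaves no reason to spend months on the floxed mice.

Grow 30–40 single-cell clones from the pool. Something like one in five is a reasonable planning figure for nulls, although it is loosely established and your own first batch will be a better guide. Sequence the target to check both alleles, then confirm that the protein is gone. WNK1 is big, so run a gradient gel and transfer overnight in the cold.

Keep several independent nulls and several control clones from the same parent. Include a routine viability check such as propidium iodide, since leaky cells also lose calcein.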